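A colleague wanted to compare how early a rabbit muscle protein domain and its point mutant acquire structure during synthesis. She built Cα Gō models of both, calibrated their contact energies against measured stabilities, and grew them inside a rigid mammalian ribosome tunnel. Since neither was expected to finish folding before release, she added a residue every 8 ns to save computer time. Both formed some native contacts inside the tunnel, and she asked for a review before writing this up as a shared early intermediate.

Repeat the growth at 80 ns per residue before calling this an intermediate. The short interval assumes that hurrying can only leave a chain less folded. Yet each new residue needs room, which the chain makes by diffusing outward. If additions outrun that motion, residues can apparently pile up and form extra native contacts, even in a domain that folds after release.

For each variant, run 30 to 50 independent trajectories per interval. Plot the mean fraction of native contacts, Q, against chain length, with uncertainties. If the curves agree, 8 ns can stay. Otherwise, compare 80 with 800 ns, continuing until an interval matches its tenfold slower partner. Also time the escape of released chains, since an interval far below that time is a rough warning sign.

Higher Q in the faster runs would suggest crowding. That explanation is inferred from limited evidence, so test it by pausing growth and watching whether the surplus contacts dissolve. Only structure that survives slower growth belongs in the write-up.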